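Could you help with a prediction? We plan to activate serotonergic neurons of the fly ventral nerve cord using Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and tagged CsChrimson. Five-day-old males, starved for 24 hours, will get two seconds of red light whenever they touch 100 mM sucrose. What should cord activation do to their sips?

You are trusting one gene, tsh, to draw an anatomical boundary. Markers often reach cells beyond those they are known for, whose effects then get credited to the intended group. In early chick retina, for instance, a traditional ganglion cell stain also labels precursors of other neurons, inflating the count.

Here the cord could get credit for the brain's work. Your combination can leave a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain neurons labelled, and the SEL cells sit where known sugar-responsive neurons do.

Expect somewhat longer sips, but don't call that a cord effect. Image the tag with a serotonin co-stain in several flies of this genotype, counting both clusters. Attribute any lengthening to cord, SEL and PLP neurons together until you have tested them separately.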